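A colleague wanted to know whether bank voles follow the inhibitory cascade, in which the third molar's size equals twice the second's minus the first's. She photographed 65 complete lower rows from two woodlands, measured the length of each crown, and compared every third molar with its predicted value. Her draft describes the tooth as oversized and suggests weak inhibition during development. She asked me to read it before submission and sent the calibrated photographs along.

Data like these arise when a crown that grows in both length and width is reduced to one number. Those dimensions can change differently along the jaw, so a long, narrow third molar may exceed its predicted length yet fall short of its predicted area. Neither measure is established as better. Area is the model's original variable, while length may be less tied genetically to body size. Her draft therefore supports a statement about length alone, and I recommended these revisions.

1. Take replicate readings of maximum mesiodistal length and buccolingual width on every tooth, and multiply them for area. If crowns are irregular, add outline area while keeping length. Outlines have not been shown to settle disagreements.

2. Compare the woodlands and sexes before pooling. A ratio with a coefficient of variation above about 15% hints at a mixed sample, unless third molars are sometimes absent.

3. On identical jaws, calculate D = (M3 − 2M2 + M1)/M1 once from lengths and once from areas. Bootstrap a 95% interval for each mean. Positive values mean the tooth exceeds prediction.

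4. For each measure, regress M3/M1 on M2/M1 by reduced major axis, expecting slope 2 and intercept −1.

5. Since a sample can sit near that line without varying along it, test these equalities for both measures, allowing for measurement error. Each group tested needs at least 40–50 complete rows.
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

Above all, she should state the direction separately for length and area. "Oversized" can stay only if both intervals lie above zero. Otherwise, she should examine width ratios for shape differences before discussing inhibition. Evidence for reversal is limited to one species, so her voles may show none, and running both analyses is how she will find out.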